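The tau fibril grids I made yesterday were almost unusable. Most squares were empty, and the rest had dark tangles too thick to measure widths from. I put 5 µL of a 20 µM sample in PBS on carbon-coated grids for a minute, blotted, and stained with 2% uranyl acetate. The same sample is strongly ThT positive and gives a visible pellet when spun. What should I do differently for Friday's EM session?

Most likely the fibrils are clumping and the carbon is too hydrophobic. Phosphate also precipitates uranyl acetate, adding dark deposits.

1. Glow discharge for about 30 seconds shortly before use. A drop that beads up indicates poor wetting.
2. Resuspend unspun sample by pipetting, and try 2 and 5 µM. Bath sonicate a separate aliquot for 10 to 30 seconds, which shortens fibrils but generally preserves widths.
3. Adsorb for two minutes, then wash on two drops of water.
4. Stain with freshly spun uranyl acetate for 45 seconds, never letting the grid dry between steps.

On Friday, screen at low magnification. If only the sonicated grids work, clumping was the cause. Bring spare grids to try five minutes of adsorption if coverage stays sparse, and measure fibrils projecting from tangle edges as a fallback.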